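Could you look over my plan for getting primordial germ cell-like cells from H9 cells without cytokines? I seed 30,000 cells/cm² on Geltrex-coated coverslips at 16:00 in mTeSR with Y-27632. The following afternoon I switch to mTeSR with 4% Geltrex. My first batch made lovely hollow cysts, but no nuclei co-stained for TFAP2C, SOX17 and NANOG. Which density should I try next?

Keep your density and bring the Geltrex forward to 18:00 on the day you seed. Overlay timing decides fate here. A day's wait gives epiblast-like or amniotic cysts, whereas a wait of about 2 hours gives amnion-like cells with germ cell-like neighbours.

Mix 4% Geltrex into cold mTeSR and include 10 µM Y-27632, because the cells were only just dissociated. At 16:00 the next day, replace this with overlay lacking the inhibitor, and renew it daily. Repeat your stain on day 3, expecting irregular cysts and a few percent triple-positive cells.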